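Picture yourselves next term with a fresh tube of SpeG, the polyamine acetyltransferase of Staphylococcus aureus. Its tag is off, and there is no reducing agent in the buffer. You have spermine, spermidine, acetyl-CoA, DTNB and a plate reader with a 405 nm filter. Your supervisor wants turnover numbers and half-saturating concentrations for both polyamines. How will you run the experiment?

Pre-incubate the enzyme with polyamine, include detergent, work cool, use very little protein and start with plenty of acetyl-CoA. Do all five. If you simply add untreated enzyme last at 37 °C without detergent, apparent efficiency comes out over a thousand times lower and the curves look more cooperative. We don't know which change makes the difference.

Your buffer is 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Leave albumin out, because it can be acetylated. Store the enzyme in that buffer at 100 µg/mL and −80 °C, with 4 mM of the polyamine you'll test. Pre-incubation has now begun, so freeze some without polyamine too.

On the day, make a 40× stock in buffer with 0.4 mM polyamine. You want about 1 nM final monomer for spermine, or 2.5 nM for spermidine. Dilute it twentyfold into buffer holding twice each final polyamine concentration. Go up to 1.5 mM final, and count roughly 10 µM carried over. There's no established holding time, so see whether a longer wait alters your rates.

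To 50 µL of that mix, add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Give it five minutes at 22 °C. Stop with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both solutions in 100 mM Tris pH 8.0. Read at 405 nm against enzyme-free blanks and thiol standards.

Even this recipe can deplete your lowest polyamine concentrations, so check that product grows linearly with time. If it doesn't, try less enzyme or a shorter reaction first. Fit both the Hill and Michaelis–Menten equations. Expect a hyperbola for spermine and some remaining cooperativity for spermidine.

Before you credit pre-incubation, or abandon it, assay those polyamine-free aliquots under otherwise identical conditions. For your supervisor's numbers, use the whole protocol, and write down the conditions and what you added last.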